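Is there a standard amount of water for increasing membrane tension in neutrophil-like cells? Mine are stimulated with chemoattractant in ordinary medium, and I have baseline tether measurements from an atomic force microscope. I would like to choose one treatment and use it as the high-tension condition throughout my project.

You need to determine the amount experimentally, because cells buffer moderate dilution. For stimulated HL-60 cells starting at 280 mOsm, going to 140 is likely to leave tether force and polarity as they were. Going to 70 should add roughly 80 µN/m of tension and eliminate polarity. You cannot draw a straight line from baseline to that response.

1. Pick several targets spanning this range. Add V(C₀/C − 1) of water, where V is your volume, C₀ your current osmolarity and C the target. Supplement it to hold chemoattractant steady.
2. Look for leading edges. If they persist, the cells are probably still compensating.
3. Compare static tether force in each cell beforehand and about five minutes into treatment. Exclude multistep breaks and tethers older than 15 seconds.
4. Use the weakest shock that gives a repeatable increase.

Treat those osmolarities as starting points. Support for the flat response at 140 is limited, small or short-lived rises could be missed, and not every lab sees the same pattern. Run the series on your own cells before committing.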